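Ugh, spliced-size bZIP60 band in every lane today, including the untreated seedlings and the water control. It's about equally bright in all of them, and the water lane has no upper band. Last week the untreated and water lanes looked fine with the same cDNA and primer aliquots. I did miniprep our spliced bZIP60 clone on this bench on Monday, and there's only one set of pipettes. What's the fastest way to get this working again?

It's almost certainly plasmid from Monday's miniprep, since the water gives only the spliced product. Even brightness suggests it's in a shared reagent or entering the master mix from a pipette. Replacing everything at once is faster than tracing it.

1. Bin the opened water, buffer, dNTPs, polymerase and working primers. Use unopened reagents, and reorder primers now if the stocks have been opened since Monday.
2. Wipe the bench and racks with fresh 10% bleach, leave for 10 minutes and rinse. Clean the pipette shafts and ejectors as the manufacturer allows. Ethanol won't destroy DNA, and autoclaving is unreliable.
3. Set up on another bench with filter tips, fresh tubes and clean gloves, ideally borrowing pipettes from a lab that has never handled the clone.
4. Run three water controls, your untreated cDNA and a treated cDNA at the usual cycle number, closing the water tubes before adding any template.

If the waters are blank and the untreated sample looks like last week's, carry on. If only the untreated sample keeps the strong spliced band, the cDNA was contaminated too, so remake it from RNA with a no-RT control. If the waters are still positive, have a neighbouring lab set up with their own equipment and new primers.

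Afterwards, make single-use aliquots and keep one pipette set just for PCR setup.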